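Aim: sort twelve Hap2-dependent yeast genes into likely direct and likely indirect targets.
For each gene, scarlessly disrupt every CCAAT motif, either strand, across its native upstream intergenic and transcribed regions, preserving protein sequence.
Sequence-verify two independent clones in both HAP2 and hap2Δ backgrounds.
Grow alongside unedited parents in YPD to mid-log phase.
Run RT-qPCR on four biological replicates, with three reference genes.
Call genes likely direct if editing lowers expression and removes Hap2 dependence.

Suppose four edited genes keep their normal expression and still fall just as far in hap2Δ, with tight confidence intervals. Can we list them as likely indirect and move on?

RT-qPCR registers transcript abundance. For these four genes, it shows that the CCAAT motifs are unnecessary both for normal expression and for the response to losing Hap2. Calling them indirect adds the claim that Hap2 acts somewhere other than at the genes themselves. That follows if the edits removed the plausible binding sites and the assay could have detected a resulting loss of regulation.

Redundant sites would undermine an experiment that mutated only the best promoter match. Here every motif on both strands was disrupted across the upstream intergenic and transcribed regions, so no canonical local site remains to compensate. Scarless editing at the native locus avoids marker and reporter artifacts, while two sequence-verified clones per background make failed edits or stray mutations poor explanations.

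Sensitivity could be a concern in YPD, since glucose limits activation by the Hap complex. Yet these genes demonstrably fall in hap2Δ in that medium, so the dependence being classified is present. Tight intervals around an undiminished fall exclude a substantial contribution from the motifs, and three reference genes make a normalization artifact unlikely. Slower growth or altered respiration in the deletion could cause the fall, but either would itself be an indirect route.

The link still assumed is that direct action needs a local CCAAT motif. Hap2 might act through a variant sequence, a distant site or tethering by another protein. However, its complex is recruited chiefly by CCAAT recognition, and activation in budding yeast generally works over short distances. A variant site is the most credible exception, but it would have to carry essentially the whole effect. That remains possible for an individual gene and would matter to a claim of proof. The stated aim is a provisional sorting, and a binding assay would bring its own ambiguity, since occupancy does not establish regulation.

The evidence matches the strength of the proposed label. The four genes can be listed as likely indirect targets under the tested conditions, and the work can move on.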